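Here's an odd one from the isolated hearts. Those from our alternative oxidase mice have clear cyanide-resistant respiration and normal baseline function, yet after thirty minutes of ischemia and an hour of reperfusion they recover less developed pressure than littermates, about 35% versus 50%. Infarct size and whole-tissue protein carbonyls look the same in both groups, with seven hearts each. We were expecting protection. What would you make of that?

I'd read this as no protection from cell death, with possibly worse stunning. With seven hearts each, check the confidence interval on that gap first. Lack of protection is plausible because AOX needs oxygen, so it shouldn't prevent ischemic succinate accumulation and may be outrun at reflow.

If the deficit holds, I'd consider these in order:

- AOX may slow energetic recovery. It engages when the quinone pool is highly reduced, as at reperfusion, and bypasses proton pumping at complexes III and IV. Baseline function could therefore look normal.
- It may blunt ROS signals that aid recovery. Whole-tissue carbonyls at an hour would miss a brief mitochondrial burst.
- Heart rate or ischemic temperature may differ. Pace the hearts, hold them at 37°C and alternate genotypes blind.

Start with your existing traces. Higher end-diastolic pressure suggests ATP shortage or calcium overload, whereas lower systolic pressure alone fits stunning.

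Then freeze-clamp hearts at the end of ischemia and five minutes into reperfusion for succinate, phosphocreatine, ATP and peroxiredoxin 3 dimers, extracting the last with N-ethylmaleimide. Slower phosphocreatine recovery favours the energetic explanation, while normal energetics with less oxidation favours signalling.

If that's inconclusive, give the AOX inhibitor n-propyl gallate for the first ten minutes of reflow and look for rescue. Treat littermates too, because it's also an antioxidant.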